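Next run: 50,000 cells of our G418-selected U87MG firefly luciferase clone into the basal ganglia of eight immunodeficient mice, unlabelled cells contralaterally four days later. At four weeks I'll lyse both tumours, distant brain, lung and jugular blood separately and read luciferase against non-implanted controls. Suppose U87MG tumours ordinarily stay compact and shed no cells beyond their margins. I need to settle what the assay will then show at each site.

The assay responds to active firefly luciferase in a lysate. Mouse tissue and unlabelled U87MG cells make none, so a tumour lacking labelled cells should give only reagent and instrument background, however large it grows.

One possible source of signal without migration is enzyme released by dying tumour cells. Firefly luciferase is intracellular, loses activity fairly quickly at body temperature, and would be heavily diluted and cleared after release. It is unlikely to sustain an appreciable signal in blood or lung. Conversely, expression could decline during four weeks without G418, but it would have to disappear almost completely to hide a tumour grown from 50,000 cells of a selected clone.

The more practical risk is transfer from the very bright tumour during handling or reading. Even a tiny fragment on a blade, or light from an adjacent well, could lift a negative sample above background. Separate lysis addresses much of this, provided that blood and lung are collected first, each brain site gets clean instruments, and the labelled tumour is read apart from the other samples in opaque plates. Nothing in the plan makes such transfer inevitable.

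Under the stated assumption, the labelled tumour should read strongly positive, probably several orders of magnitude above background. The contralateral unlabelled tumour, distant brain, lung and jugular blood should all be indistinguishable from their matching non-implanted controls, with normal brain serving as the comparison for the unlabelled tumour. The second tumour cannot recruit labelled cells if none leave the first. Spiking known numbers of labelled cells into each tissue will establish what those negatives exclude, particularly in blood, where haemoglobin absorbs light. A reproducible distant signal that survives clean handling would challenge the assumption that no cells leave the tumour.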